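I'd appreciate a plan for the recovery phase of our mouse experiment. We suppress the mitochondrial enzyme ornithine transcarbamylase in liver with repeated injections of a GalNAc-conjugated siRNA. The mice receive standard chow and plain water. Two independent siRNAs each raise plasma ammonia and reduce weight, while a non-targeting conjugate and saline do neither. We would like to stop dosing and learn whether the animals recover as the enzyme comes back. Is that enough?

Yes, stopping the injections is a suitable design.

I would answer differently if doxycycline were driving the knockdown. It inhibits mitochondrial translation and may be especially hard on animals missing a mitochondrial protein. Its withdrawal can therefore mimic rescue, even in a genotype × withdrawal test. The remedy is to continue the drug, supply a knockdown-resistant transgene at about normal levels, and keep withdrawal for comparison. Experience with that problem varies between labs, so anyone using such a model should check it by giving doxycycline to independently depleted animals.

Your mice receive injected siRNA with unmedicated food and water. Ending treatment removes no mitochondrial antibiotic, and agreement between two siRNAs already argues against an off-target effect. You can proceed in the ordinary way.

1. Once the deficit is established, randomize mice within each siRNA group to continue dosing or switch to saline, balancing for ammonia, weight and sex.
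2. Split the non-targeting group in the same way, and retain the saline-only group as a reference.
3. Keep dietary protein and sampling times constant, since both affect ammonia. Chill blood promptly, process it quickly, and have it assayed blind. Set humane endpoints beforehand.
4. Follow weight and ammonia long enough for silencing to fade. These conjugates can act for weeks to months after the last injection.
5. Collect liver from subsets at the switch, partway through and at the end, and measure both enzyme abundance and activity.
6. Estimate the siRNA × discontinuation interaction over time, accounting for repeated measurements of each mouse, and give confidence intervals.

If ammonia falls and weight recovers as the enzyme returns, while continued dosing keeps mice impaired, you can attribute the recovery to the enzyme's return. If they remain ill, first check whether the knockdown has actually worn off.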